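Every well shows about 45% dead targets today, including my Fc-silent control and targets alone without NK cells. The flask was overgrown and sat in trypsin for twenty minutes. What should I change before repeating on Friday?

Fix the target preparation, since overgrowth and long trypsinization most likely damaged the cells before plating. Split them now so they're 70 to 80% confluent on Friday, and feed them the day before.

Rinse with PBS, use trypsin for only 3 to 5 minutes or until they detach, quench promptly and spin at 200 g for 5 minutes. Accutase is gentler if they need longer. Look for at least 90% viability, ideally 95%, both after harvest and after labeling. A drop between those counts suggests too much dye.

Before committing NK cells, run targets alone for the full assay duration, aiming for under 10 to 15% dead. If death stays high, check the dead-cell gate, test for mycoplasma and thaw a fresh vial, even if that delays the repeat.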